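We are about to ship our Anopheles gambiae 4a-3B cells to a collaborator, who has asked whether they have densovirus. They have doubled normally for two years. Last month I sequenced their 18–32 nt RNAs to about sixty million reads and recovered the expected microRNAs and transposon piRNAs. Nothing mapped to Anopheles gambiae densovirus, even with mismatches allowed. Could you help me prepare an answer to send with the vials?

Test the batch you are shipping by PCR or RT-PCR before giving any assurance. Persistently infected mosquito cells can grow normally and contain essentially no densoviral small RNAs, even though the same line, infected in another laboratory, is full of them. Your host reads establish library quality, but they cannot establish that this virus would have appeared. There are too few observations to say how often infections are missed this way.

Here is how I would proceed.

1. Tell your collaborator that the current status is "undetermined; no viral small RNAs detected." Skip further sequencing, which cannot find RNAs the cells do not make.

2. Harvest a flask from the shipping batch and isolate total RNA. Another laboratory's result for 4a-3B cannot substitute for yours.

3. Divide the RNA three ways. Leave one aliquot alone, treat one with DNase and treat one with RNase, since this virus's DNA can contaminate RNA preparations.

4. Reverse transcribe with random primers, keeping matched tubes without enzyme. Amplify two viral segments and a ribosomal protein gene, with positive and no-template controls. This is the step that answers your collaborator, because it does not rely on the cells' silencing response.

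5. Interpret enzyme-dependent signal remaining after DNase as viral transcripts. Interpret signal remaining after RNase as viral DNA, and check extracted DNA by PCR if you want confirmation.

6. Make sure both segments give the same answer. An integrated viral fragment can also amplify, so investigate disagreement with primers elsewhere in the genome.

7. Should any later library contain viral reads, plot 18–23 nt and 24–32 nt reads separately by position and strand. A two-stranded 21-nt peak suggests double-stranded RNA processing. Localized antisense piRNAs may reflect integration and call for amplicons outside that region.

8. Send two separate statements, one on small RNAs and one on infection. Report a confirmed positive as infected regardless of the sequencing, and a properly controlled negative as "virus not detected."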